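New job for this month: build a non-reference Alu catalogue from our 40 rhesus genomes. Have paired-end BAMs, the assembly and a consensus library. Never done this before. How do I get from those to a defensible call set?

I'd use MELT in its multi-sample SPLIT mode, which discovers insertions in each animal, merges the evidence and genotypes all 40 at every site. First confirm that the BAMs are sorted, indexed, duplicate-marked and aligned to your exact assembly, and check depth and insert sizes. Around 30x is comfortable, while below 10 to 15x you will miss many heterozygotes.

The bundled references are human, so build your own with BuildTransposonZIP, using a young macaque AluY consensus (the AluYR lineages) and a RepeatMasker BED of reference Alus from your assembly. One representative consensus is usually enough for discovery, and you can assign subfamilies later. Pilot two or three animals at default settings before running everything.

Start filtering with PASS calls, split-read support, ideally at both junctions, and a call rate of at least 90%. Exclude sites near gaps, in regions of extreme depth, or within about 50 to 100 bp of reference Alus, and report that blind spot. If you keep calls supported only by read pairs, widen their margin to one library fragment length, since ordinary pairs reaching into reference Alus can mimic insertions. Also exclude all calls within 200 bp of 7SLRNA annotations (class srpRNA), which resemble Alu but escape an Alu-only mask. These widths are starting points, so check for excess calls just beyond them.

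Real insertions usually have a poly(A) tail and a target site duplication of roughly 7 to 20 bp. View 50 to 100 calls in IGV before fixing thresholds. Then check for sites where nearly everyone is heterozygous, counts that track depth or batch, and disagreement with a SNP PCA. Indian and Chinese origin animals will differ, so test Hardy-Weinberg within populations.

For defensibility, PCR about 50 to 100 randomly chosen calls, stratified by frequency and including singletons, in predicted carriers and non-carriers. Flanking primers give an insertion allele about 300 bp larger. Sanger sequence a dozen, and test any especially interesting hits separately so they don't bias your error estimate. Estimate sensitivity with simulated insertions at your depth or, better, long reads from one animal.

xTea is a good second caller, though it also needs a rhesus library, and RetroSeq is a simpler option for discovery. Report agreement as a confidence tier, since keeping only the intersection loses real insertions.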